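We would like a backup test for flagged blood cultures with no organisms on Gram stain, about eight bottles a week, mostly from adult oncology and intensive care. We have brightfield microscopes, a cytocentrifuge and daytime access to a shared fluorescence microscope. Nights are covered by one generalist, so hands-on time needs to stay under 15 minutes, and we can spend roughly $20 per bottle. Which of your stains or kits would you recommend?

I'd use acridine orange as your main backup, with a methylene blue smear on brightfield at night. Acridine orange shows sparse or poorly staining organisms that Gram misses, takes about 10 minutes hands-on and should cost a few dollars per bottle. I don't sell products, but any ready-made 0.01% clinical stain at about pH 4 is suitable.

- When the Gram is blank, make two more thin smears, air dry and fix in methanol for two minutes.
- At night, stain one with methylene blue for one to two minutes and read under oil for up to five minutes. Wayson stain is a good alternative.
- By day, stain the other with acridine orange for two minutes, rinse and dry. Screen at 400x and confirm at 1000x, looking for bright orange bacteria or yeasts. Leukocyte debris can also glow, so insist on convincing morphology.

Wayson picks up faint Gram-negative rods well but often misses the yeasts that Gram missed, and methylene blue may do the same. Two blank night smears therefore don't exclude candidemia, which matters in your patients. Acridine orange may do better, but still watch for yeasts on subculture.

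Check that the shared microscope has blue excitation with a long-pass emission filter, since a green-only FITC filter blocks the orange. Run controls and verify both stains on known positive and negative bottles first, including some with sparse Candida albicans.

Subculture immediately to blood, chocolate and anaerobic agar, then reload smear-negative bottles according to the instrument instructions. I'd skip the cytocentrifuge initially because neat broth gives crowded deposits, and molecular panels exceed your budget. Record white counts too, as marked leukocytosis in your patients can trigger false flags.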